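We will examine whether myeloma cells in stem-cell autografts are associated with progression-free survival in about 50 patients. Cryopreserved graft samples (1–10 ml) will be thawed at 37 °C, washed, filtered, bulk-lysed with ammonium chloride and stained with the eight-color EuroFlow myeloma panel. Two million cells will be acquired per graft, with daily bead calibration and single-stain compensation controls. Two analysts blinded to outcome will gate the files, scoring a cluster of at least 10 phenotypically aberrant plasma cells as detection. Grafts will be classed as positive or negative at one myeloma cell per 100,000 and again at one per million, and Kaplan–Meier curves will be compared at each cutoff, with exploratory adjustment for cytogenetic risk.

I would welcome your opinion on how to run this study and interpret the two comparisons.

I start from where EuroFlow gets its sensitivity: fresh marrow, with around ten million cells acquired. Here I have two million cells and a ten-cell rule, so the detection limit is five per million at best.

A graft at one per million would yield two myeloma events on average and almost never reach ten. At one per 100,000, I expect twenty, so detection is nearly certain, although counting error of roughly 22% will move borderline grafts across that cutoff.

The method also relies on intact cells and preserved markers, and thawing can dim CD138 and produce sticky debris. Could that mislead me? A tight, light-chain-restricted aberrant cluster is hard for debris to mimic, and moderate losses would mainly affect borderline samples. Even perfect recovery and zero background would not rescue the lower cutoff.

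As planned, I would keep the one-per-100,000 comparison as an exploratory prognostic analysis. The second comparison would really test detection at about five per million, with most grafts between one and five per million called negative. Similar curves at both cutoffs therefore could not show that deeper sensitivity adds nothing. To test one per million, I would acquire at least 20 million evaluable cells per graft, since ten million detects that level only about half the time, and aim for 50 million for quantification. I would thaw extra to cover losses and report each graft's detection limit. Where cells are insufficient, I would mark negatives as unevaluable at one per million.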